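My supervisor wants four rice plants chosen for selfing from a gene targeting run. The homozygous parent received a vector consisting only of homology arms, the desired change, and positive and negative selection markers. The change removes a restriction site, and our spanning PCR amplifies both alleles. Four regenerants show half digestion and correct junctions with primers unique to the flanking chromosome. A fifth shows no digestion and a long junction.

Half-digested plants can mislead when a nuclease is used with a donor able to recreate the junction. Full resistance then earns priority because it probably marks strong, early cutting. Our vector encodes no nuclease, so resistance cannot report such activity, and the fifth plant gains no advantage. The donor also lacks the flanking primer sites. One replaced allele beside one intact allele is just what I expect here. I will self the four half-digested plants, genotype about twelve offspring each, and confirm both ends as usual.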